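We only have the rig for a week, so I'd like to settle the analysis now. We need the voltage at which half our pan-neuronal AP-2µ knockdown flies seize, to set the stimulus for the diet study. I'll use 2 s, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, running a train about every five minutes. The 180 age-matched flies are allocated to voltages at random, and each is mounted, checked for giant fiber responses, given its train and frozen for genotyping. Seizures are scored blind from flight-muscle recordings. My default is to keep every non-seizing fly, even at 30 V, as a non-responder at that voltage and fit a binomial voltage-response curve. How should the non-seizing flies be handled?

A non-seizing fly here is one whose flight muscle showed no seizure discharge after a single train. The question is whether that record could mean something other than an insufficient stimulus.

A dead fly, a misplaced electrode or a failed motor pathway would also give no discharge, and transmission deserves attention when an endocytic protein is knocked down. However, every fly is checked for giant fiber responses, which shows that stimulation reaches the nervous system and that output reaches the recording just before the train. Synapses could still fatigue during the train and mask some central activity, but the stimulus is being chosen to produce recordable seizures in this same genotype, so that belongs in the calibration.

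The five-minute spacing would be worrying if one fly received successive trains, since earlier stimulation can raise its threshold. Here each fly receives one train and is frozen, so nothing carries over. Any effect of mounting is part of the preparation being calibrated, while random allocation guards against confounding voltage with handling or rig drift. Blind scoring protects the borderline calls.

That leaves the flies that do not seize at 30 V. Their individual thresholds are unknown, but a binomial fit needs only the outcome at the assigned voltage. Dropping them would inflate the seizure fraction, and assigning them a 30 V threshold would record something never observed. About 30 flies per voltage gives a standard error of at most roughly nine percentage points per group, and the proportions themselves will show whether the range brackets 50%. The trains need about 15 hours, which fits comfortably within the week.

I find no reason to change the analysis. Keep every non-seizing fly as a non-responder at its assigned voltage, including 30 V, fit the binomial curve, and use the voltage at which it crosses 50%.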